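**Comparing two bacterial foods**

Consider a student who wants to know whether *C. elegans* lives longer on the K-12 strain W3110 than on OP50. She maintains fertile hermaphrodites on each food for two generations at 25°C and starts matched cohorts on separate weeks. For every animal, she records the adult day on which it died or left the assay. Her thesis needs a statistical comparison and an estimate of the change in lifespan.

Specify an early-weighted test, the generalized Wilcoxon, before examining the curves. At 25°C, diet chiefly alters mortality before about day 10, after which survival curves tend to converge or cross. The familiar logrank test weights all death times equally and can therefore miss a mean difference of around 15%.

With R's survival package, run:

`survdiff(Surv(day, dead) ~ food + strata(week), data = cohorts, rho = 1)`

This weights each death time by pooled survival. Always report logrank (`rho = 0`) as well. It is more sensitive to proportional or late effects, but the primary test must not be chosen by its p-value.

Next, give the difference in Kaplan-Meier mean lifespan with its confidence interval, and the ages at 75% mortality. The interval shows how large the effect could be, which neither a logrank p-value nor a hazard ratio can do.

Finally, verify the timing, for which evidence is limited. Average −ln(1 − deaths/number at risk) across cohorts for each day and plot it on a log scale. Recurring early separation followed by convergence indicates altered early mortality, without demonstrating slower aging.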